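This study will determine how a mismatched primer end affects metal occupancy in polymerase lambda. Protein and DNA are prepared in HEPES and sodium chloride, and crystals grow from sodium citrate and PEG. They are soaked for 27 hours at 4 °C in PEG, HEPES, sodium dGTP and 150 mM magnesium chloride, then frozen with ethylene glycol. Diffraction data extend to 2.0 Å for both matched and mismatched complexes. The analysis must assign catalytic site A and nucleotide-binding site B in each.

Metal assignment will follow standard practice. A calcium/magnesium starting model is warranted after growth in concentrated calcium, which can remain the main occupant of A despite magnesium at B and substantial incorporation. These crystals never encountered calcium, so there is none to retain.

We will assess each site separately, assigning magnesium where loosely restrained oxygen distances approach 2.1 Å and sodium where they are about 2.3-2.5 Å. Sites without density will remain empty. Assignments will be accepted when B-factors resemble those of neighboring atoms and no excess scattering remains.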